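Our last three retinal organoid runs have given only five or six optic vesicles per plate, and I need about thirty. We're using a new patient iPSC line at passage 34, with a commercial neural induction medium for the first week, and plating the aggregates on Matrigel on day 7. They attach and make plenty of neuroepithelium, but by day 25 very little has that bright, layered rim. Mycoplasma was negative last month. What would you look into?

My best bet is that this line is making forebrain at the expense of retina. Lines differ widely in retinal bias, and abundant neuroepithelium suggests that neural induction itself is working. I'd first try a pulse of BMP4, about 1.5 nM (55 ng/ml) on day 6, keeping it in at plating and diluting it with half medium changes every three days.

Next I'd look at the induction medium. Many commercial ones use dual SMAD inhibition, which would oppose the added BMP4. In adherent human embryonic stem cells, sustained blockade of BMP and Activin/Nodal can also repress eye-field genes in favor of other forebrain markers. This may not hold for your line or for aggregates, so compare your medium with DMEM/F12 containing 1% N2, nonessential amino acids and 2 µg/ml heparin, weaning the aggregates into it over three days. Run both media with and without BMP4, alongside a line known to make retina if you can. If that line also does poorly in both, suspect reagents or handling. To test Activin/Nodal inhibition itself, run the N2 medium with and without 10 µM SB431542 for the first week, and compare RAX and LHX2 around day 10, then vesicle counts.

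Aggregate size and crowding come third. Start from undifferentiated cultures at 70 to 80% confluence, and plate sparsely enough that outgrowths stay separate. If sizes vary a lot, use microwells or low-attachment U-bottom plates and compare roughly 1,000, 3,000 and 9,000 cells each.

You can get an early answer by staining a spare well around days 16 to 20 for VSX2 and FOXG1. PAX6 won't help much, since both tissues express it. Mostly FOXG1 with little VSX2 confirms a fate problem. Plenty of VSX2 means you have retina that is hard to recognize while attached, so lift the whole sheet and sort after several days in suspension, when the rims are clearer. That is worth trying on any current plates too.

If the yield stays low, thaw an earlier passage or a second clone, check for karyotype changes including 20q11.21 gain, and repeat the mycoplasma test. Changing clones is often quicker than further optimization.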